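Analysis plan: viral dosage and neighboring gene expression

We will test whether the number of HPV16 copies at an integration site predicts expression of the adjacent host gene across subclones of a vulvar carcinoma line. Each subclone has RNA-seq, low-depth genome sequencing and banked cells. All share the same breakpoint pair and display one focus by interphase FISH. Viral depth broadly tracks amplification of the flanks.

The natural first analysis would regress expression on total viral copies. That predictor may include virus-only tandem arrays, which can coexist with the mapped array despite shared breakpoints, one focus and concordant depths. If their contribution varies among subclones, the slope will be distorted. Their prevalence is poorly known, so we will examine every subclone at the passage used for RNA.

Our predictor will be f × ploidy × viral depth / baseline host depth. Here f is the proportion of viral Southern signal in breakpoint-predicted junction bands after digestion with a single cutter. Unit-length signal at 7.9 kb will be tabulated separately, with a noncutter digest testing for episomes.

We will validate this predictor by fiber-FISH using separately colored viral and flanking probes. About a hundred virus-bearing fibers per subclone will be classified, whether or not they carry flanking signal. The highest alternating counts will be compared with the predictor and flanking amplification, and disagreements investigated before fitting. Subclones lacking structural data will be reported with total copies only and omitted from the primary regression.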